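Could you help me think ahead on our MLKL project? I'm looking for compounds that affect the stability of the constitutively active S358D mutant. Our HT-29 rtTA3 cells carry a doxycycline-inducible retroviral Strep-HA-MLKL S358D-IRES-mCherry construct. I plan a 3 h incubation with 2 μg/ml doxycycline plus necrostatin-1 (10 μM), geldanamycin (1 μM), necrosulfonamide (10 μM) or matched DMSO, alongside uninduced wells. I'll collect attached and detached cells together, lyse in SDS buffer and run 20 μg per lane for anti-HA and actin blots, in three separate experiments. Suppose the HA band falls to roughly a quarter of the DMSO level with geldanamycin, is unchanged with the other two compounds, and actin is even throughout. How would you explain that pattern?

Let's start with what sets the band intensity. We begin with almost no tagged MLKL, so after 3 h we see what was made, minus what was degraded or lost during harvest.

Could geldanamycin simply be blocking induction? We add it together with doxycycline, so that is possible, but it would have to cut output by about 75% across a short window. rtTA3 is a bacterial repressor derivative fused to activation domains, without the steroid receptor domain that makes some inducible systems depend on HSP90. Stress might trim transcription or translation, but a fourfold drop is unlikely.

Could we be losing protein because S358D kills cells or forms insoluble oligomers? We collect the floaters, and SDS recovers membrane-associated MLKL. Also, necrosulfonamide blocks killing by human MLKL yet leaves the band unchanged, which argues against much loss through leakage.

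So our likeliest explanation is that MLKL S358D is an HSP90 client. With the chaperone inhibited, newly made protein fails to fold or stay folded and is degraded, probably by the proteasome. The other compounds fit, since necrostatin-1 inhibits upstream RIPK1 and necrosulfonamide blocks MLKL function without needing to change its abundance. The fourfold drop describes accumulation, so we can't convert it directly into a half-life. To develop the mechanism, we can test for rescue with MG132 and probe the same lysates for mCherry, which comes from the same transcript and should stay roughly level.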